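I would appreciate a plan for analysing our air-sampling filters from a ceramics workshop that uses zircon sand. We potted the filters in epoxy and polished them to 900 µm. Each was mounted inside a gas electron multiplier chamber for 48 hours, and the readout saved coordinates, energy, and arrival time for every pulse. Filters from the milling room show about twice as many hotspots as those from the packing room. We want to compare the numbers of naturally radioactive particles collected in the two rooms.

Your chamber builds its image from electrical pulses in gas under high voltage. Decays cause pulses, but dust and surface air pockets can too, probably by accumulating and releasing charge. Pockets become a concern above about 100 µm thickness, so a filter that embedded badly could make its room look dirtier. Energy cuts are unreliable here, and remounting simply carries the pockets along.

1. Retrieve the arrival times for every hotspot, however bright. Cut the full 48 hours into 24 two-hour bins and graph each bin's proportion of that hotspot's total. Do not discard a warm-up period.

2. Classify the curves, which is the most important step. Zircon should give a constant rate. Pockets usually strengthen over some 4–10 hours and then hold, while dust and electronic artifacts usually weaken. Both can be irregular. Short-lived nuclides, such as freshly deposited radon daughters, also die away, but as their half-lives dictate. The artifact timings rest on one instrument, so measure an unused, embedded filter to learn yours.

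3. Judge departures from constancy with χ² = Σ(n − m)²/m, where n is a raw bin count and m is the average. Join bins until m is above five. The degrees of freedom equal the number of bins less one. Passing with very few counts proves little.

4. Register the hotspots to an electron microscope image. Growth in rate over a cavity is strong evidence of an artifact. Where uncertainty persists, grind below 100 µm, blow the face clean, and measure again, knowing that some particles will be lost.

5. Map the elements at constant hotspots, but do not reject one solely for lacking a match, since mapping may be less sensitive.

6. Give thickness and separate totals for steady, probably false, and unresolved hotspots.

Compare the rooms using steady sources, normalized for area examined and air sampled. These totals will still miss buried particles.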